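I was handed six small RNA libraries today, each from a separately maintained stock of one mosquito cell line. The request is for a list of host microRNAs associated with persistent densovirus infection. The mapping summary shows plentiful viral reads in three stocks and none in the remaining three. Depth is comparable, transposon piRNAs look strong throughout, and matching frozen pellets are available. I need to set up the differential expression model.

Everything rests on the group labels, and I don't have those yet. Splitting by viral reads would group the stocks by what their silencing pathways process. A stock can carry densovirus and yield no viral small RNAs, so my three apparent controls might all be infected. Their transposon piRNAs only tell me the libraries worked, and extra depth won't find molecules the cells never made.

Before fitting anything, I will do the following.

1. I'll mark the three empty profiles "undetermined; no viral small RNAs detected" and retrieve all six pellets. Infection elsewhere in this line raises suspicion, but each stock needs its own test.
2. I'll extract total RNA and divide it into untreated, DNase-treated and RNase-treated aliquots, since densoviral DNA can come through the extraction.
3. I'll prepare random-primed cDNA and amplify two viral targets and a ribosomal protein transcript, alongside positive, no-template and no-reverse-transcriptase controls.
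4. I'll read signal that withstands DNase and requires reverse transcriptase as viral transcripts. Signal that withstands RNase points to DNA, which I can follow up by PCR on a DNA extract.
5. I'll plot existing viral reads by position and strand, keeping 18–23 nt apart from 24–32 nt. A 21-nt peak on both strands would suggest processing of double-stranded RNA. A narrow patch of antisense piRNAs might reflect an integrated fragment.
6. I'll check that the two targets agree and, where integration seems possible, test beyond that patch.
7. I'll give infection and small RNA response their own columns. A confirmed PCR positive counts as infected even with zero reads, and only controlled negatives become controls.

I can't predict how many labels will change, because evidence on these misses is sparse. If all six stocks are positive, this dataset has no infected-versus-uninfected contrast, and I'll ask for cells that test negative before producing the list.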